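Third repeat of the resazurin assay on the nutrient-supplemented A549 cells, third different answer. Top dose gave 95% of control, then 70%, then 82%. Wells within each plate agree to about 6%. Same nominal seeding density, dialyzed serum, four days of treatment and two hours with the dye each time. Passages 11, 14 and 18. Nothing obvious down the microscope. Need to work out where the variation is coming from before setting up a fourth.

The likeliest source is the state of the cells at seeding. Your wells agree, so the variation arises between runs, and four days of growth magnifies small differences in starting number or flask confluence. Controls that become confluent or exhaust the dye can also hide a real effect.

First compare the blank-subtracted raw control readings from the three plates, assuming the same reader gain. If the 95% run had the highest controls, suspect saturation. Then check your records for supplement stock age and dialyzed serum lot, the next most likely causes, along with the age of the glutamine. Passage is less convincing because the results don't trend with it.

Make the fourth run diagnostic. Seed from one flask at 70 to 80% confluence, at half, normal and double your usual density. At each density, compare control with the top dose from both old and fresh stock, using one serum lot and matched pH. Read at one and two hours, then count stained nuclei in the same wells, since nutrients can change resazurin reduction without changing cell number.

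If density or stock explains it, fix that variable and repeat three times from a single mycoplasma-negative bank. Otherwise, you may simply have a modest effect, around 18%, that needs more independent runs to establish.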